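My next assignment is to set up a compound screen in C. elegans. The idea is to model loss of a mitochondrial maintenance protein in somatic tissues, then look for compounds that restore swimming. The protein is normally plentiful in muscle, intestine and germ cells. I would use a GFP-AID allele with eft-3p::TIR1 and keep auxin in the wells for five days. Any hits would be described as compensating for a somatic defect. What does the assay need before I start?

First I must image germ cells after five days in the actual screening wells. Lengthy auxin exposure can make eft-3p::TIR1 deplete the germ line too, so poor swimming alone wouldn't prove that my model is somatic. Findings vary from lab to lab, which means checking this particular strain. I'll compare germline GFP with auxin, without auxin and without TIR1, while confirming somatic loss. If it holds steady, I'll screen as planned. If not, I'll drop the somatic description until a shorter treatment or another driver impairs swimming with germline protein demonstrably preserved.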